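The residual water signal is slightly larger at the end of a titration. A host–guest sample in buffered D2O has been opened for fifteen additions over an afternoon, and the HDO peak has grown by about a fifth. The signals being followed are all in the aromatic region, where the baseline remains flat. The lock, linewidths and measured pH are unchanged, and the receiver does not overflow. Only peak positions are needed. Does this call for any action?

No, carry on and use the data. A little extra HDO is normal when D2O is opened repeatedly, because it picks up atmospheric moisture, and the titrant can bring in water and exchangeable protons of its own. If the solvent started at 0.1% H, an increase of a fifth takes it to just 0.12%, far too little to affect binding.

The water would matter if it obscured your peaks, distorted the baseline or overloaded the receiver, and you have ruled out all three. There is no need for solvent suppression or a repeat, so pick the aromatic peak positions and fit them as planned.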